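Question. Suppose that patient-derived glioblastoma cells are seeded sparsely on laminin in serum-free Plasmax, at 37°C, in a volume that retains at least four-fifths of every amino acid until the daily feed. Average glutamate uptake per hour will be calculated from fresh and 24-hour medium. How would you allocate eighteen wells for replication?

Model answer. A rate taken across one long interval is too low if the process stops partway through. Established glioblastoma monolayers can exhaust this medium's roughly 100 µM glutamate in three hours and spend 21 near zero, so that the endpoint reflects supply and only early samples give a rate. Laboratories disagree on this, so check it against the conditions given.

That error requires the glutamate to run low. Here at least four-fifths remains, so the endpoint method is sound. Run three independent cultures, each with four seeded and two cell-free wells. Multiply the blank-corrected fall by the volume, divide by 24 hours, and report the mean and spread across cultures.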